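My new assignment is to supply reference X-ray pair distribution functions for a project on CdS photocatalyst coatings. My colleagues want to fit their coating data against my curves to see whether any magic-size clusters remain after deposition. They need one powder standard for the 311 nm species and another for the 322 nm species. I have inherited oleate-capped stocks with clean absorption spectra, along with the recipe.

Anything contaminating my standards will enter every fit. Washing those stocks could generate regular quantum dots, whose longer-range order I would then label as cluster signal. I should synthesize fresh clusters with phenylacetate, which tolerate workup better. That has not held in every lab, so I need spectra around each wash and after scattering to confirm an unmoved peak without a red tail. Each standard also needs its own temperature plan from drying through storage to measurement. Cooling can convert dry 322 nm material into the 311 nm isomer, and warming reverses it.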